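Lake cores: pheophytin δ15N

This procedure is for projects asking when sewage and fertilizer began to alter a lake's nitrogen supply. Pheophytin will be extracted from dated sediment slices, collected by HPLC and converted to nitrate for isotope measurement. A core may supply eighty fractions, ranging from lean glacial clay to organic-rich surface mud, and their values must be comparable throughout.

1. Give fractions 6 h of UV in dichloromethane by default. The reagent below converts nearly all the nitrogen of pure vanadyl octaethylporphine to nitrate without irradiation, and pure chlorin standards give repeatable δ15N that way. Neither fact demonstrates full conversion of a sediment extract, so UV stays as a safeguard.

2. Test the need for it before committing a whole core. Irradiation takes most of a working day, raises the blank and, with pure chlorins, slightly worsens isotope reproducibility. Divide pheophytin from each sediment type into replicates at the routine load, including the heaviest you expect. Irradiate half and leave the rest untreated.

3. Run a separate blank series for each half, beginning at the HPLC. Chromatography and irradiation solvents add approximately 0.13 nmol N per mL beyond what the reagent supplies, so the halves need different corrections.

4. Take samples and blanks to dryness under high-purity N2, because leftover organic solvent can consume oxidant.

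5. Add 0.05 M persulfate in 0.5 M NaOH, prepared as 1.35 g K2S2O8 and 2.0 g NaOH per 100 mL. Use recrystallized persulfate to keep its nitrogen contribution low.

6. Autoclave both halves in the same run so that heating cannot explain a difference. Use 55 min at 120°C initially, bearing in mind that this cycle was developed for bulk particles.

7. Determine nitrate and δ15N, and remove the blank by mass balance. Sample N is total N minus blank N. Sample δ15N is (total N × measured δ15N − blank N × blank δ15N) divided by sample N.

8. Compare yield as well as δ15N, since partial conversion that varied with depth could imitate a change in the lake. Keep irradiating any sediment type whose untreated replicates fall short in nitrate or differ isotopically. Where both results agree within the project's precision, process that sediment type at that load without UV.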